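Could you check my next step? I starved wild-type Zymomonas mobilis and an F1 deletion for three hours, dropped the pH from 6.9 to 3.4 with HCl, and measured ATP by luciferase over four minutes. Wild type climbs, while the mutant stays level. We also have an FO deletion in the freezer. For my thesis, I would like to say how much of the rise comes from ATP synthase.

Hold off on subtracting. A starved F1 deletion can also lose substrate-level ATP production, so it might stay level whatever drives the wild-type rise. Thaw the FO deletion, which can remain metabolically competent and still respond to acid. Starve all three strains, then split each batch into acid, mock and 5 mM glucose treatments. Correct each ATP change for its mock. Subtract a mutant's acid response from wild type's only if its glucose response is normal. Call that difference provisional and any mutant rise unexplained. If neither mutant qualifies, leave the synthase's share unquantified.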